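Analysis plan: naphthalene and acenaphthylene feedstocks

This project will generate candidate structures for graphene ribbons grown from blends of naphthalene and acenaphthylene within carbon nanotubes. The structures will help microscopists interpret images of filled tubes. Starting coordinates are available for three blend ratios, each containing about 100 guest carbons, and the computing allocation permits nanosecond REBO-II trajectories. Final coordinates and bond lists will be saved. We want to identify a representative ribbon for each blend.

Our central task will be to calibrate C–H strength separately for each blend. The default 4.53 eV bond prevents fusion on this timescale, and temperatures above 3000 K compromise the wall. Simply maximizing hydrogen release would also fail, since uncapped edges encourage cages and nascent inner tubes. We will therefore target approximately 3.7–4.0 eV.

Only the C–H attractive exponent β will be altered. Its default is 1.4344 Å⁻¹, and our first choice is 1.54 Å⁻¹, corresponding to about 3.8 eV. Because the workable interval can be just 0.01–0.02 wide, each blend will be run at eight evenly spaced values from 1.50 through 1.57. Any substitute modification must first give a suitable C–H well depth in V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr).

Each cell will hold a flexible, periodic (18,0) tube with about 33 guest carbons per nanometer. Wall and guest carbons will interact through a Lennard-Jones term (ε = 0.00284 eV, σ = 3.4 Å). NVT integration will use 0.1 fs steps and 0.01 ps damping, with heating at 100 K/ps, a 1 ns hold at 3000 K and a final minimization. Released hydrogen will remain available for rebinding.

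Selection will require both abundant hexagons and low nonplanarity, defined as the mean distance of guest atoms from their best-fit plane. Hexagons alone cannot exclude a closed shell. We will inspect each candidate, using about 0.6–0.8 Å and roughly 0.3 carbon-bound hydrogens per guest carbon as guides.

Surviving hydrogen-rich fragments will prompt a higher β, while bare, rolled carbon will prompt a lower one. A blend that never fuses will be rerun without hydrogen, where the appearance of fused rings would identify C–H chemistry as the barrier.

Support for these settings is limited to small systems. We will replicate with independent packings and recalibrate after changing diameter, loading, temperature or duration. Since the potential is fitted to a known outcome and lacks catalysts, we will infer no real rates, mechanisms or product preferences.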